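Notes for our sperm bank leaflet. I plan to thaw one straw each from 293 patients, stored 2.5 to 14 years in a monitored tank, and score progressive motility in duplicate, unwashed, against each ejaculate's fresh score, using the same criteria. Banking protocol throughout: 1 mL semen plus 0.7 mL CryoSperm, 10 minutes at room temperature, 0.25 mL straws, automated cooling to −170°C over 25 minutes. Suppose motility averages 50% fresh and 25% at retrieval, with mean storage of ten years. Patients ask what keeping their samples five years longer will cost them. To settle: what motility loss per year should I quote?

The tempting calculation divides a 25-point fall by ten years to give 2.5 percentage points a year. That is a shelf-life method, suited to materials such as medicines in a cupboard. It assumes that entering and leaving storage do no harm, and that deterioration continues steadily in between.

Frozen sperm meet neither assumption. Cryoprotectant exposure, ice formation, osmotic shrinkage and rewarming injure membranes and mitochondria, whether the straw is stored for a day or a decade. These steps commonly cost roughly a third to a half of the initial motility, sometimes more, which is enough to explain the whole fall from 50% to 25%. By contrast, below about −135°C the unfrozen fraction is a glass, and ordinary degradation effectively stops. Comparing fresh with retrieved semen therefore assigns a large, one-time loss to years in which very little happened.

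Warming during tank access could add cumulative damage, since thin straws warm quickly. However, this would require excursions above the glass transition, and it is unlikely to contribute much in a monitored tank with careful handling.

The informative comparison is between retrieval motility and a test thaw of the same ejaculate soon after freezing, if those records exist. Otherwise, the ratio of thawed to fresh motility can be regressed on storage time, allowing for diagnosis and remembering that duration also tracks banking year. The likely result is recovery of about half at both 2.5 and 14 years.

No annual loss should be quoted from these averages, and the implied 12.5-point cost of five more years would mislead patients. Provided the regression is essentially flat, the leaflet could say: "Freezing and thawing reduce the proportion of swimming sperm by about half on average, although this varies between patients. Keeping samples properly frozen for five more years is expected to cause little or no further loss."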